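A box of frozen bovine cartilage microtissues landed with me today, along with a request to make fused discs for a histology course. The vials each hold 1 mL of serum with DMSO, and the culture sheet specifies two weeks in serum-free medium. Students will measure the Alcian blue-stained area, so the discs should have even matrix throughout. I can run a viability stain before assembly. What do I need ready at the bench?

My first wash must keep protein high while removing DMSO: 10 mL of warm, DMSO-free medium with 90% serum per vial, after thawing at 37 °C. Then come five minutes each in warm 50% and 10% serum, and finally a serum-free wash.

Skipping straight to serum-free medium could kill the outer cells, presumably through oncotic shock. I could see good overall viability and still get lasting pale seams, poor in glycosaminoglycan, wherever surfaces meet. Evidence is slim, so I will try both routes and look for dead rims by confocal imaging.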